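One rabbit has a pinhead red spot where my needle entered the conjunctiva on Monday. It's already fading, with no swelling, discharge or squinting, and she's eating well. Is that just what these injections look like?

Yes, that sounds like a tiny subconjunctival haemorrhage from nicking a surface vessel, which is common and harmless. It should clear within a week or two without treatment. Note it in her record and carry on as planned.

You'd only need the vet if the redness spreads or she develops swelling, discharge, squinting, a cloudy eye or a poor appetite.

Next time, pick a gap between visible vessels and hold a sterile cotton swab on the entry point for about 30 seconds, which also limits reflux.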